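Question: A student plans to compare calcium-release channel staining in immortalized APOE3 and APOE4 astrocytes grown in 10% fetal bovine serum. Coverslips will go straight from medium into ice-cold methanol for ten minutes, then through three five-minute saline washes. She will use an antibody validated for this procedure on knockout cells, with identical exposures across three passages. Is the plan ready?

Model answer: Antibody specificity, the obvious concern, is covered by the knockout validation. The washes raise another, because preparation can provoke responses that get mistaken for normal biology. Bacteria used to deliver reporter genes into cotton, for instance, also activate wound genes. Similarly, 2-5 minutes in serum-free saline raises ATP-evoked calcium peaks in APOE3 astrocytes to APOE4 levels, hiding a roughly 2.5-fold difference.

Such a response requires living cells. These are killed and fixed by methanol before they meet saline, so they cannot react to it.

The plan is ready. She should fix as described, wash in ordinary saline, stain both lines together, and compare background-subtracted intensities with passage as the replicate.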